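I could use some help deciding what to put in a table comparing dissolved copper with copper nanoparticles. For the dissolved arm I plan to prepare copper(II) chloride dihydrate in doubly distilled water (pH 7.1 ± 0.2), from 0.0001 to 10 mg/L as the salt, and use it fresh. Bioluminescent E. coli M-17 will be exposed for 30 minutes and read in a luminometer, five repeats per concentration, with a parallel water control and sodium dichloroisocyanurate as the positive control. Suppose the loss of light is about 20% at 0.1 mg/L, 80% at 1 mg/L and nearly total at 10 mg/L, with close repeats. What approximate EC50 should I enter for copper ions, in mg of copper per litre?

I first need the midpoint of the curve. Inhibition of 20% and 80% lies symmetrically around 50%, so on a logarithmic dose axis the EC50 is near the geometric mean of 0.1 and 1, or 0.32 mg/L of salt. Copper makes up 63.5 of the dihydrate's 170.5 g/mol, about 37%, which gives 0.12 mg of copper per litre.

I then ask what the assay relies on. Luminescence tests were developed for dissolved toxicants in clear water, and assume that the sample stays dissolved, transmits light and leaves conditions tolerable for the cells. The classic marine bacteria also need salt, but this E. coli does not need a marine medium. Copper chloride at these levels is effectively colourless, and the midpoint is only about 2 µM, where substantial precipitation from fresh solution is unlikely. Some could occur at 10 mg/L, but that point does not set the estimate.

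Could copper hydrolysis acidify the unbuffered water enough to dim the cells? Even if every copper ion released a proton, 2 µM could only bring pure water to about pH 5.7. Hydrolysis is actually slight at that pH, so the real shift should be a few tenths of a unit or less, reduced further by the bacterial suspension. E. coli regulates its internal pH well over that range, and halving its light would need much stronger acidification. Micromolar copper in water with few competing ligands is, by contrast, quite plausibly toxic.

I would enter an EC50 of approximately 0.12 mg Cu/L (30 minutes, nominal concentration), with a footnote that it corresponds to about 0.32 mg/L of CuCl₂·2H₂O. I would mark it as interpolated between tenfold-spaced concentrations, and express the nanoparticle result in mg Cu/L too, so that the two entries compare directly.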